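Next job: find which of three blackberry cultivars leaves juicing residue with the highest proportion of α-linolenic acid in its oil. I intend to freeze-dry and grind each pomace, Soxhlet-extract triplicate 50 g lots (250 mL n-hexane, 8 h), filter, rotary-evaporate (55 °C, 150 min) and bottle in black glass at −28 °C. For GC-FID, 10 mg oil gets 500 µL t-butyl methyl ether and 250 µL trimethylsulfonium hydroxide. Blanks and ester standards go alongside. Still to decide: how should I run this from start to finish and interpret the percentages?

Most pomace oil sits in the seeds as triacylglycerols, which hexane extracts well once the seed coats are broken. Trimethylsulfonium hydroxide converts their fatty acids to methyl esters, and the FID responds roughly in proportion to mass, so area percentages approximate weight percentages of total fatty acids.

Could eight hours of boiling oxidise enough α-linolenic acid to matter? The oil sits near 69 °C, under solvent vapour that displaces much of the air, with its own tocopherols protecting it. Lowering the result by even one percentage point would mean destroying several percent of that acid, which would take a badly rancid oil. These conditions and evaporation under vacuum are too mild for that, and all three cultivars share them, so I'll keep the method.

I'll dry to constant mass, grind to the same fineness just before extraction, and run the nine lots in random order, using separate juicing batches as replicates where possible. After filtering and evaporating, I'll weigh each oil and freeze it with little headspace. For analysis, I'll thaw and mix it, dissolve 10 mg in the ether, add the reagent and use a split injection at about 250 °C onto a wax or cyanopropyl column. The standards will establish retention times and response factors, and the blanks will reveal background peaks.

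For each lot, I'll divide the corrected α-linolenate area by the total corrected fatty acid ester area and multiply by 100. I expect roughly 10–20%, with linoleic acid dominant at around 60%. I'll report means and standard deviations and compare cultivars by one-way ANOVA and Tukey's test, averaging any repeat injections first.

The cultivar with the highest mean has the oil richest in α-linolenic acid among these pomaces, provided its lead exceeds the replicate uncertainty. The amount per kilogram of residue is a separate figure that also depends on oil yield.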